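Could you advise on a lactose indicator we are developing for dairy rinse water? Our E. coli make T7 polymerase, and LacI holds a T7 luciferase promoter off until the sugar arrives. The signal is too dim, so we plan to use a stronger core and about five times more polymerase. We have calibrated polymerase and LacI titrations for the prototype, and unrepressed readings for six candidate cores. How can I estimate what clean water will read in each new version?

Expect the blank to rise with both upgrades. Repressed T7 promoters keep a residual output proportional to polymerase level T divided by the core's activation constant K_A. Fivefold polymerase with a fourfold lower K_A means about twentyfold more residual light above background. Reusing the prototype's blank would hide this, and extra LacI will not remove it.

Set x = T/K_A and describe output at repressor level R as G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

First measure each construct without polymerase, and include any host-driven light in background β. Your polymerase series supplies maximum α, K_A and a freely fitted m. Your LacI series supplies K_R and n, and its plateau gives δ = (floor − β)/x, provided LacI was still increasing. Find each candidate's K_A from unrepressed light at subsaturating polymerase. With the operator unchanged, everything else carries over.

Favor the lowest drive that is bright enough, because the blank keeps climbing after the signal saturates. Evidence for transfer across polymerase levels is thinner than across cores, so measure one repressed candidate at the higher level.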